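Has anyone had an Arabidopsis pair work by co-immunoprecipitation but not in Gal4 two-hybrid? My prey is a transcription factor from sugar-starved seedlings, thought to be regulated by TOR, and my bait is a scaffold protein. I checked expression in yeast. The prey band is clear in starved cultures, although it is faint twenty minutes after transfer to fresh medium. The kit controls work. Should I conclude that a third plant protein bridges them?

The band fading within twenty minutes of fresh medium is the important clue. That is too fast for dilution by growth, so fed yeast is probably degrading your prey, and cells on selective agar are fed.

Before invoking a bridge, inhibit the proteasome in the plates. Rapamycin is less suitable, since shutting down TOR prevents colonies and partial inhibition may not protect anything.

Supplement dropout agar at about 55°C to 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Your kit strain should cope, and it needs the SDS to absorb the inhibitor. Test histidine and adenine selection separately, alongside plates with only DMSO and SDS. Spot tenfold dilutions with positive and negative preys, and allow three days at 30°C. Look for better growth than the negative prey under selection despite equal growth on −Leu/−Trp.

The approach has little track record, and yeast may handle a plant protein differently, so blot to confirm that the drug restores your band. It should not prevent vacuolar loss. Confirm any new signal with purified proteins.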